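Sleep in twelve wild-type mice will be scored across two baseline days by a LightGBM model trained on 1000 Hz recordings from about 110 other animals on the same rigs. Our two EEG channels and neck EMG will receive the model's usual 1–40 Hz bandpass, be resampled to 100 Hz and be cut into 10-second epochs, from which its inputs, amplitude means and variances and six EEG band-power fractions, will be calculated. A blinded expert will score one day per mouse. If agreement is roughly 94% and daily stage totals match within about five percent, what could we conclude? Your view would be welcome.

Let's start with what the model actually receives. It learned from 1000 Hz recordings, so we might worry that resampling discards information or shifts its inputs. But both training and new signals pass through the same 1–40 Hz filter, and sampling at 100 Hz represents frequencies up to 50 Hz. With ordinary anti-aliased resampling, we keep essentially everything the model used. The faster EMG activity was already removed in training too.

Now we can follow the features. Each epoch still has 1,000 samples, amplitude means and variances do not scale with sample count, and band-power fractions are preserved when the bands are defined in hertz. We might get slight attenuation near 40 Hz, but it would have to move many epochs across decision boundaries to matter. That is unlikely, and the expert comparison tests the whole resampled pipeline directly.

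Next we should ask what 94% could conceal. REM occupies only roughly 5–10% of the day, so overall agreement could stay high despite mediocre REM scoring. If each stage total matches within five percent of its own value, we have excluded a substantial net REM bias, although missed and false epochs could still cancel. Five percentage points of the whole day would be much weaker evidence for REM. The confusion matrix from the existing scores will show this.

We could conclude that the model scores baseline sleep in these wild-type mice at 100 Hz about as well as experts typically agree with one another, and is suitable for daily stage totals, including the unscored second day. We would report REM precision and recall alongside overall agreement. There is no reason here to retrain or return to 1000 Hz, though fine bout structure and altered EEG after drugs or mutations would need their own validation.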